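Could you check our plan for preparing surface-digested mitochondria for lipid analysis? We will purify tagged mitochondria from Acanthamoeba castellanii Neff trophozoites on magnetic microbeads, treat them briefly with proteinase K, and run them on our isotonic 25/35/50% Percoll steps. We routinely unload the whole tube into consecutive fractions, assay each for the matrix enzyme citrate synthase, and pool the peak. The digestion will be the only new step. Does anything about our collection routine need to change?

Your collection routine can stay as it is. Trouble arises when someone withdraws only the interface where untreated mitochondria collect, which is 25%/35%. Brief proteinase K treatment puts the main band of bead-purified Acanthamoeba mitochondria one step denser, at 35%/50%, with both membranes looking intact by electron microscopy. A person collecting from memory would leave that band in the tube.

You recover every fraction and let a matrix marker choose the pool, so you assume no band position. Your gradient also already has the 50% layer needed to catch the band.

1. Layer 2 mL of 50% Percoll at the bottom, followed by 2 mL of 35% and 4 mL of 25%, each containing sucrose at a final 0.28 M.
2. Wash the mitochondria free of protease inhibitors, then digest with proteinase K for 10 minutes at about 20 °C.
3. Chill the sample and add PMSF to 0.5 mM. Dilute with two volumes of cold isotonic buffer containing inhibitors and 1 mg/mL bovine serum albumin.
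4. Pellet at 12,000 g for 6 minutes, resuspend gently, and load the gradient.
5. Centrifuge in a swinging-bucket rotor at about 42,000 g for 60 minutes at 4 °C.
6. Note where the main band lies, then unload the entire tube and assay each fraction as you normally would.

Expect the citrate synthase peak in the fractions spanning 35%/50%. Their numbers will differ from those you pool for untreated material, but that is no reason to reject them, because depth alone tells you neither how intact nor how pure a fraction is. Go ahead with your usual fractionation and send the marker peak for lipid analysis.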